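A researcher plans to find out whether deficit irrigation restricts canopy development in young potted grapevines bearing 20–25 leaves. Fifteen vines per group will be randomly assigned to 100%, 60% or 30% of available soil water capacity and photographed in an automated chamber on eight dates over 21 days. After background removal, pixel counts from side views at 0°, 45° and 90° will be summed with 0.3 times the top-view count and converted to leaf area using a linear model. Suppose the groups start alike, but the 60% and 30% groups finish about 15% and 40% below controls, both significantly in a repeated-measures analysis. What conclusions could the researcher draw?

Let's follow a vine as its pot dries. Leaf expansion slows early, stomata close, and the shoot tip adds fewer leaves. Under stronger stress, blades droop and older leaves may fall. A few minutes in the imaging chamber won't undo weeks of lost growth, but the vine does bring its current posture with it.

So could we be mistaking tilted or hidden leaves for missing area? Drooping shrinks the top view, but that view carries little weight, and hanging blades often show more area to the three side views. Overlap generally hides more leaf in the larger controls, which would understate the difference. To explain a 40% gap, posture would have to remove two-fifths of the combined signal, which is implausible for these small, open canopies. It could shift the 15% estimate by a few points, roughly, but those vines should also wilt much less.

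We can conclude that deficit irrigation restricted canopy development in these young potted vines over 21 days, with a greater effect at the more severe deficit. We should report 15% and 40% as image-based estimates of reduced leaf area. They don't distinguish smaller leaves from fewer leaves, or establish effects on yield or mature field vines.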